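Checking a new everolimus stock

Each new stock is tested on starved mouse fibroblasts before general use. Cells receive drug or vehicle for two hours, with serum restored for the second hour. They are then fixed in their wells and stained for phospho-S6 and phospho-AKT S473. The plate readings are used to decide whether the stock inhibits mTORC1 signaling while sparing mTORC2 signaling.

We usually take preserved phospho-AKT to mean that mTORC2 was spared, which can mislead when predicting mTOR immunoprecipitates because Rictor recovery may still fall. This check measures only phosphorylation in fixed cells, so the usual reading applies.

1. Subtract background and normalize to cell number, because wells differ in density.
2. Compare drug with refed vehicle, because serum itself raises both signals.
3. Accept the stock if phospho-S6 falls and phospho-AKT is preserved, since this is the expected signaling response to brief rapalog treatment.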